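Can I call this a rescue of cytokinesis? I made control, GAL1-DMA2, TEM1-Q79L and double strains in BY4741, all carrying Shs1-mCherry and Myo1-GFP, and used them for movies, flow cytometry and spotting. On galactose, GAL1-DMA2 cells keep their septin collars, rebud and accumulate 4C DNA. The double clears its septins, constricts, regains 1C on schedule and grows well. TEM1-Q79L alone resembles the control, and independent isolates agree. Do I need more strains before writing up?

Yes, you can call it rescue, and those four strains are enough. Extra strains become necessary in W303, where people repair the truncated BUD4 gene for septin imaging and can thereby change whether a suppressor restores division. There you would test both alleles. BY4741 is an S288C derivative whose BUD4 is already intact, so no such repair enters your experiment. Your defect is evident, and clearance, constriction, division and growth all recover in the same strain. Present those readouts beside the controls and report suppression in BY4741.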